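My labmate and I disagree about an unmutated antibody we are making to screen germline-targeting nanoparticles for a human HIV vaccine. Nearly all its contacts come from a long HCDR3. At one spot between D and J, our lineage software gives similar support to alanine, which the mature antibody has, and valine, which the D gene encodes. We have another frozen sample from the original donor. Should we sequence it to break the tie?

Save the sample. It could clarify that donor's ancestor, but your nanoparticles must engage junctions that other people generate, and those may favor a third residue. Defaulting to alanine could also exaggerate binding.

Take deep heavy-chain datasets from several HIV-unexposed donors and find long HCDR3s sharing your reverted D-J stretch and spacing, allowing anything at that spot. Give each clonotype one vote per donor, then use the residue with most votes, even if it costs you binding. Treat it as provisional if votes are few or close, or if removing one donor changes the winner.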